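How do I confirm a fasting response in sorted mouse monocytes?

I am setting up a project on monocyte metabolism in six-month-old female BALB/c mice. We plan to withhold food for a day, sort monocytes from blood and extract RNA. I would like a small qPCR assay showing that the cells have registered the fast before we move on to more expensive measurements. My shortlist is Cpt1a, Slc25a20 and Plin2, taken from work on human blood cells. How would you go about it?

Best answer: Add Srebf1, Insig1 and Scd1, and run a pilot before making any gene a requirement.

Your shortlist consists of PPARα targets, which can give a false impression of failure in mice. In bulk PBMCs from young C57BL/6 males fasted for 24 hours, Plin2 is reduced and neither Cpt1a nor Slc25a20 is clearly induced. The three SREBP-1 pathway genes I suggested do go down as expected. Reports from different labs are mixed, and you have changed sex, strain, age and cell preparation, so for your monocytes this is a possibility to check.

1. Take a fed sample two hours after the lights come on. The bulk PBMC procedure uses 200 μl of blood. Make sure that volume is within the approved limit for your animals' weight and yields enough sorted cells.

2. Wait one week, start the 24-hour fast at that hour, and bleed the same mice when it ends. Each is then its own control at a matching time of day.

3. Record weight and blood ketones in both states. Weight should be down and ketones up, which gives you evidence of fasting that doesn't depend on the genes under test.

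4. Sort and extract identically on both occasions. Assay all six targets, using Srebf1a primers for Srebf1.

5. Confirm that fasting leaves your reference genes unchanged, then calculate a normalized fasted-to-fed ratio for each gene in each mouse. Judge the direction over the whole group, as individuals will vary in strength.

If both panels stay put, check whether you had enough mice, whether they had eaten before the baseline draw, whether the transcripts are comfortably detectable, and whether the makeup of the sorted population shifted. If your shortlist goes up, it is usable in your system. If the only expected change is a fall in the SREBP-1 genes, adopt those as your assay and carry the samples forward.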